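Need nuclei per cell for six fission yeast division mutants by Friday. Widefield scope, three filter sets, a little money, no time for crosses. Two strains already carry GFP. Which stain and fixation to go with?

Use cold 70% ethanol and DAPI, adding calcofluor to show septa. Both use the DAPI filter, so GFP won't interfere.

Pellet 1 ml of log-phase culture, vortex into 1 ml of ice-cold 70% ethanol and leave for at least 10 minutes. Rehydrate in PBS, then mount in 1 µg/ml DAPI with about 5 µg/ml calcofluor. Try wild type first, reducing the calcofluor if it swamps the nuclei. Shift any temperature-sensitive mutants before fixing, typically to 36°C for four hours.

Score nuclei and septa in 200 cells per strain, focusing through each. Fixed cells keep for weeks in the fridge, so you can collect everything first.

Ethanol largely destroys GFP fluorescence. If you want that signal, fix all strains in 3.7% methanol-free formaldehyde for 10 minutes instead.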